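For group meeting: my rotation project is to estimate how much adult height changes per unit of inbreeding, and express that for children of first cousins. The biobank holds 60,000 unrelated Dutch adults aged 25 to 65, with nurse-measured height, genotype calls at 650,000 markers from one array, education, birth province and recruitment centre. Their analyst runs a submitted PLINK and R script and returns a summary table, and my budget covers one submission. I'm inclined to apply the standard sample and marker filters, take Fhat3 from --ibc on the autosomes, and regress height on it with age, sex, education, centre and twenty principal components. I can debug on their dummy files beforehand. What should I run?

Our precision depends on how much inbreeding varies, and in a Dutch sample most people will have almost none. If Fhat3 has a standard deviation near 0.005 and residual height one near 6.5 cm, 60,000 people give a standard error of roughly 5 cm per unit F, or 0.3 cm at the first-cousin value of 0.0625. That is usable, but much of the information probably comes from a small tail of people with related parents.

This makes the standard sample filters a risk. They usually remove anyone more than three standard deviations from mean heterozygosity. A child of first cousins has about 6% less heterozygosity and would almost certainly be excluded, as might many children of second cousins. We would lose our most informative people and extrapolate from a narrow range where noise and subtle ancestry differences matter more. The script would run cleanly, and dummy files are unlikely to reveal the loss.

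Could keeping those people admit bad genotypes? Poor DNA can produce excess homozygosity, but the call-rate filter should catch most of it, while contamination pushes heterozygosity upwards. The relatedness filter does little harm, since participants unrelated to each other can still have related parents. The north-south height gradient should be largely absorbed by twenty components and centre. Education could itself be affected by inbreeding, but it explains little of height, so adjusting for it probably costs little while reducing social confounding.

That leaves the predictor itself. Does a unit of Fhat3 among ordinary Dutch adults mean the same as a unit of inbreeding from cousin parents? Cousins pass on long identical segments, in which even untyped rare alleles become homozygous. Much of the spread in our sample may instead come from chance matches at common markers. To the extent that rare recessives reduce height, those matches add variance with little effect and pull the slope towards zero, however many people we include.

We'll measure the segments directly, running --homozyg on unpruned autosomal calls and taking the genome fraction in runs over 1.5 Mb as our main predictor. We'll keep the planned covariates and make the heterozygosity filter remove only excess heterozygosity. The advantage of runs is not settled for every trait or cohort, so our one submission will also fit Fhat3 separately and jointly with them. A weaker Fhat3 slope that fades in the joint fit would support dilution. We'll report the run-based slope and interval, multiplied by 0.0625.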